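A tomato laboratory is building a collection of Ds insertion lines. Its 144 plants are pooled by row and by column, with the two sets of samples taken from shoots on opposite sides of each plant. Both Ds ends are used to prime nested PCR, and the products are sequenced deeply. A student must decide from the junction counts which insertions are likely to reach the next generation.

**1. Should a faint site with only one junction be rejected?**

Not for those reasons. PCR magnifies efficiency differences between junctions, so genuine insertions can be scarce or lack an end.

**2. What rule works instead?**

Sum both ends, normalize for pool depth, and require counts above background in exactly one row and one column. An insertion's recovery repeats across pools, however poor it is.

**3. Why do separate shoots matter?**

Somatic events should reach only one, so agreement implies germinal origin. Confirm this for tomato by testing progeny, including weak, one-ended calls.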